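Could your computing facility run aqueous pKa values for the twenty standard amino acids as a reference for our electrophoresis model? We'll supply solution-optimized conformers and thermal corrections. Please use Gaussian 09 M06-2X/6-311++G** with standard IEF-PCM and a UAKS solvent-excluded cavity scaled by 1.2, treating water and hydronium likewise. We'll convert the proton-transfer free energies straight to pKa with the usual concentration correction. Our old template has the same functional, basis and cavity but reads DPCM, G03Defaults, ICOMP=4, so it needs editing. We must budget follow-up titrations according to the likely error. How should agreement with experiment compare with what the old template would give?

The functional, basis, conformers and thermal corrections are shared, so any difference must come from solvation. Conformer errors should affect both templates similarly, and the concentration correction shifts both equally. IEF-PCM is formally the better treatment of electron density escaping the cavity, which initially suggests equal or better agreement. However, ICOMP=4 already compensates for escaped charge in DPCM, so little gain can be assumed there.

The next issue is whether the same cavity label means the same model. United atom radii are empirical, adjusted to reproduce hydration energies within the older PCM implementations. Gaussian 09 changes the surface discretization and charge representation, and its standard PCM omits cavitation, dispersion and repulsion terms by default. Removing DPCM, G03Defaults and ICOMP=4 therefore keeps the radii while changing the setting in which their errors tended to cancel.

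Would the resulting shifts cancel in a proton transfer? The nonelectrostatic terms should partly do so, but the electrostatic ones involve differently charged species, including zwitterions and hydronium, with very large solvation energies. Only 1.36 kcal/mol corresponds to one pKa unit at room temperature, so a change of a few percent can cost several units. Treating water and hydronium likewise does not remove this, and direct conversion provides no fitted offset to absorb it.

Agreement is therefore likely to be worse with the edited template, plausibly by several pKa units and with different biases for carboxyl and amino groups. The direction is a moderately confident inference, while the size is uncertain. Before all twenty are run, both templates should be compared on glycine, aspartate and lysine against their known values, retaining the old one unless the new one matches it. Until then, the titration budget should assume that the new values cannot replace measurement for any group ionizing near the electrophoresis pH.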